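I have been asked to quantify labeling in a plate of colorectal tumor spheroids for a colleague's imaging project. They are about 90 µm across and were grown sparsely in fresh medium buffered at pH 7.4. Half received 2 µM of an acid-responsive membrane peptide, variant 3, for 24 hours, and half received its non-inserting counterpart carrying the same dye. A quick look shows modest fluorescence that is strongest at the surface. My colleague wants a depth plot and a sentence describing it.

My first reading is that peptide has stuck to the outer cells. Is there any reason to expect something else?

There would be if these were roughly 500 µm or larger, with little necrosis. Such spheroids acidify inside, and a day with pHLIP variant 3 can leave the core much brighter than the rim, probably because inserted peptide stays put and accumulates. Predicting an inward decline would then be a mistake.

These are 90 µm across, however. No cell is more than about 45 µm from well-buffered medium, so acid escapes readily and there is no deep acidic compartment to collect peptide. The whole radius lies within the outer zone where adsorption dominates. An ordinary depth profile will do the job.

1. I will wash both sets, fix them in 4% paraformaldehyde, and cut 5 µm cryosections.
2. I will choose the widest section of each spheroid, so that distance from the outline represents true depth.
3. I will image both sets with identical settings and avoid saturating the edge.
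4. I will subtract background and average intensity by depth. Bins of 10 µm suit this short radius.
5. I will plot both peptides together, treating each spheroid as one observation and showing the spread between spheroids.

I expect the two curves to look alike, either fairly flat or falling inward. The non-inserting peptide provides the routine check on that expectation. Because the dye is the same, I can compare the curves directly. I have no reason to hunt for a trough, draw a core boundary, or repeat the incubation because the middle is unremarkable.

If the curves agree, my sentence will say that labeling is modest, strongest at the surface, and consistent with nonspecific adsorption.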